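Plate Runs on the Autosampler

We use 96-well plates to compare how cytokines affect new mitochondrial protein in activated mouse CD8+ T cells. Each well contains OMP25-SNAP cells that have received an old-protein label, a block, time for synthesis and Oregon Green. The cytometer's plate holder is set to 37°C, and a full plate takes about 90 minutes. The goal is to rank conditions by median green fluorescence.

1. Wash cold, skip the warm dye washout and chill the holder. Autophagy dims some cells within 30–60 warm minutes, mimicking low synthesis.
2. Read small batches immediately and rank those values. Equal delays cannot help, because subsets fade at different rates.
3. Confirm that signal clearly exceeds tag-negative and freshly blocked wells, because free dye may remain.
4. Keep duplicates at 37°C with 20 nM bafilomycin A or vehicle, reading at 30, 60 and 120 minutes. Loss that the drug slows reveals clearance, which you should report separately.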